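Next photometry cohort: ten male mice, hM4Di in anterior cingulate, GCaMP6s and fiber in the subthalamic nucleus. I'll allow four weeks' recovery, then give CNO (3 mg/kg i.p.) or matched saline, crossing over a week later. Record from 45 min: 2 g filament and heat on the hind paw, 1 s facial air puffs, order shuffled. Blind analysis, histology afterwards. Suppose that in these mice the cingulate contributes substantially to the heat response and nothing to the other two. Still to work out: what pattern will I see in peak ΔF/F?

Activating hM4Di should reduce cingulate firing and transmitter release, removing part of whatever drive the cingulate supplies to the subthalamic nucleus. Four weeks is adequate for expression, recording from 45 minutes falls within the usual window of CNO action, and a week allows washout. Under the stated assumption, only the heat response has a cingulate component to lose.

The main alternative is that CNO, or clozapine formed from it, dampens responses through native receptors. To erase the selective pattern, this would have to depress sensory responses or arousal by an amount comparable to the substantial cingulate contribution. At 3 mg/kg in mice, some conversion occurs, but marked sedation or sensory suppression is unlikely. General dampening should also appear in the filament and air puff responses, which provide a useful internal check. CNO-treated mice lacking hM4Di would formally exclude a heat-specific drug effect, but that possibility does not change the prediction.

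Reduced withdrawal from heat could also lessen motion artifact and exaggerate the fall in fluorescence. With a normally secured implant, this should be small beside a clear calcium transient.

The expected pattern is a lower heat-evoked peak ΔF/F after CNO than after saline, with little or no change in the 2 g filament and air puff peaks. A residual heat response should remain, because hM4Di inhibition is incomplete and other inputs are intact. The informative comparison is whether the within-mouse CNO-minus-saline difference is more negative for heat than for the other two stimuli.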